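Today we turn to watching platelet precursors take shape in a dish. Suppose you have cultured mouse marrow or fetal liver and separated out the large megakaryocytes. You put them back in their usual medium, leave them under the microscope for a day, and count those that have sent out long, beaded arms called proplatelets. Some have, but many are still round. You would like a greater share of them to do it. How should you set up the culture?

Remember that you are asking these cells to do two different things. To mature, they must copy their DNA repeatedly without dividing. To extend proplatelets, they almost always have to be in G1. Going back to growth medium feels natural, yet its serum lowers the yield. Withdraw the serum and mature cells apparently stay in G1, with more of them extending.

So begin with three to four days in DMEM, 10% serum and 50 ng/mL thrombopoietin. For marrow, include 100 U/mL hirudin. Let them finish this stage, or you risk cutting polyploidization short. Then enrich on an albumin gradient and give a gentle wash without serum.

Now comes the step to underline. Resuspend them at once in warm DMEM containing no serum. Do marrow cells still need their hirudin? No, the increase happens even without it. The value of thrombopoietin here is unresolved, so keep it equal between groups.

Take a picture each hour for 24 hours. Divide the megakaryocytes bearing proplatelets by all megakaryocytes and multiply by 100. Watch that denominator! If round cells die and vanish, your percentage climbs for nothing, so record cell numbers and viability. Make sure those beaded arms are tubulin-rich, too.

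For early signs of a response, look for stronger cyclin D1 at three hours and more cells with pericentrin-positive centrosome clusters at four. Don't wait for Ki67 to disappear, because it can rise.

What if your experiment requires serum? Try 50 nM palbociclib, a CDK4/6 inhibitor that also works in marrow cells, alongside vehicle. And always keep a serum group when studying shape, cell cycle control or a stimulant that starvation might mask.

All this comes from a single laboratory, and others report mixed findings. Divide three or more independent preparations between the two media and see what you gain.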